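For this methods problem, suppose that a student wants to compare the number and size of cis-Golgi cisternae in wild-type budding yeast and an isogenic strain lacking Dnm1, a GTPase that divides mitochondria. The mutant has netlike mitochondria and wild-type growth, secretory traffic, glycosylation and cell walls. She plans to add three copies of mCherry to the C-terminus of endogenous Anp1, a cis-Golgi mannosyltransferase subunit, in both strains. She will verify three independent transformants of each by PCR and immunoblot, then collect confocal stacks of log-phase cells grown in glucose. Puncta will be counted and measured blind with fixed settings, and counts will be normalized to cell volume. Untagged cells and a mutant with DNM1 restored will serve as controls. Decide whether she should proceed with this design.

The question is whether anything other than altered cisternae could make Anp1 puncta differ between these strains.

The tag is the first candidate. Three copies of mCherry could cluster Anp1 or partly impair it, and a shared tag is no protection if one strain tolerates it less well. Restoring DNM1 would reverse such an interaction too, so rescue would not expose it. However, this explanation needs some weakness in the mutant for the tag to aggravate. Growth, secretion, glycosylation and cell walls are all normal, and these are the processes in which a strained mannosyltransferase system should show itself. Dnm1 is also known to act at mitochondria and peroxisomes, with no established role in retaining Golgi enzymes. The tag might shift absolute sizes, but there is little reason to expect a shift specific to one genotype.

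Brightness is another candidate, since brighter puncta look larger at a fixed threshold and dim ones are missed. The immunoblots would reveal a substantial difference in fusion abundance or cleavage, while independent transformants guard against an odd integrant. Red signal from degraded fusion in the vacuole would generally look like a broad lumen, and normal trafficking gives no reason for it to differ.

The mitochondrial net could conceivably add autofluorescence or crowd cisternae until neighbours merge optically. Untagged cells address the former. The latter seems a small risk, because yeast cisternae are dispersed through the cytoplasm and mitochondria occupy little of it in glucose. Larger cells could contain more cisternae, but counts are normalized to volume, and an unrelated mutation would fail to revert when DNM1 is restored.

A false negative remains possible for very small size changes, because cisternae are near the confocal resolution limit. That limits the measurement to apparent size without undermining the comparison.

None of these alternatives is both plausible and unaddressed, so confidence in the design is fairly high. She should proceed as planned.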